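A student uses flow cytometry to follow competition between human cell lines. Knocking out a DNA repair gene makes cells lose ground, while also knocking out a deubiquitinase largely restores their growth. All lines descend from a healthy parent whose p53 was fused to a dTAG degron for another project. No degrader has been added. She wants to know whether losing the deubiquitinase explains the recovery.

**What else could contribute?** The tag could. Although many are harmless, an uninduced degron can leave roughly a tenth of the normal protein, and less p53 could let damaged cells keep dividing.

**Why doesn't the shared parent control for that?** Healthy cells may barely notice a shortage that transforms a repair mutant, so the effect does not cancel.

**What should she do?** She should blot untreated tagged and untagged cells with an antibody against p53 itself, then compare single and double knockouts in both backgrounds. Rescue that persists without the tag belongs to the second knockout.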